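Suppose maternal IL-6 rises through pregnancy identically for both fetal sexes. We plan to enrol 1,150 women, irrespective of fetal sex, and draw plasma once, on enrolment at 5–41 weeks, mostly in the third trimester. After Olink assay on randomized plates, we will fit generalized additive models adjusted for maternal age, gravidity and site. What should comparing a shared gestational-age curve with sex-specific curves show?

Each woman contributes one point, so the curves are built across women. Of 1,150 pregnancies, roughly 590 should carry a male fetus and 560 a female. If the spread of IL-6 between women is roughly one log2 unit, the overall sex difference has a standard error near 0.06 units, or about 4% in concentration.

Uneven sampling could matter if the sexes were drawn at different gestational ages. However, enrolment ignores fetal sex, and the chance difference in mean sampling age should be roughly half a week, against a 36-week range. Male pregnancies end slightly earlier on average, but that removes few women. The model also compares the sexes at the same gestational age, so an imbalance mainly changes precision. Appreciable bias would require one sex to be nearly absent over a stretch where the curve bends sharply, which is unlikely here.

What does run short is early-pregnancy data. If a tenth of the women enrol in the first trimester, there will be about 55 to 60 per sex, giving a standard error for their difference of roughly 0.2 units, against 0.07 for a third trimester containing 800 women. The fitted curves could therefore separate by 15–30% at the early end through chance alone, with correspondingly wide bands. Low early values approaching the assay floor could flatten that end too, but IL-6 is usually measurable by Olink, and randomized plates make any compression common to both sexes.

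The comparison should show that the shared rising curve is adequate. Sex-specific curves should nearly coincide in the third trimester and wander more in early pregnancy, with an estimated difference compatible with zero. They should bring no meaningful improvement in penalized fit, and a test of the difference should be significant only at about its nominal false-positive rate.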